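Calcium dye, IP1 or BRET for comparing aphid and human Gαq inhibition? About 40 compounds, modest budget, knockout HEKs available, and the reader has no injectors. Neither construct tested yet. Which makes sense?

IP1 makes most sense, provided your reader supports HTRF. It's an endpoint assay, so it needs no injectors, it works with untagged Gαq, and 40 compounds are affordable in 384-well format.

- Validate the constructs first. Transfect the knockout cells with M3 and the folding chaperone RIC-8A plus aphid Gαq, human Gαq or empty vector, and run carbachol curves up to 100 µM for an hour in lithium buffer. Aim for at least a threefold response with vector flat. Nematode Gαq can stay silent unless it has both RIC-8A and extra M3. That doesn't hold everywhere, so check whether aphid needs them by omitting each in the pilot.
- Adjust the DNA to give similar, unsaturated responses, because expression differences can masquerade as species selectivity.
- Screen at 1 and 10 µM in triplicate with both species on each plate. Preincubate for 30 minutes, then stimulate at each construct's EC80. Keep DMSO constant and include 1 µM YM-254890 or FR900359 as a reference, though aphid sensitivity needs confirming.
- Run full curves only on hits, checking viability and donor-channel interference. A second Gq-coupled receptor will expose muscarinic antagonists.

Calcium dye is cheaper per well, but the response peaks within seconds and is hard to catch with manual addition. BRET tolerates manual addition and reports G protein activation more directly, but an aphid sensor needs engineering and validation, so I'd save it for confirming hits. If your reader lacks HTRF, use an NFAT luciferase reporter with a constitutive luciferase control.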